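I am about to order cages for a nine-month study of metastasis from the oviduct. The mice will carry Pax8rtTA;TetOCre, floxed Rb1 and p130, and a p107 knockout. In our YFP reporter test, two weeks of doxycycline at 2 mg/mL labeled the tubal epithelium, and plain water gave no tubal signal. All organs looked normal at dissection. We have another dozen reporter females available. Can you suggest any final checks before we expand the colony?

Hold the cage order until you have examined thymi from mice that never received doxycycline. Your driver can recombine spontaneously in thymic epithelium despite a silent oviduct. Removing all three RB proteins there can enlarge the thymus enough to suffocate a mouse within a few months. YFP causes no growth, so normal dissections offer little reassurance.

Divide the remaining females into two age-matched sets of six, and repeat your regimen in one. Harvest thymus, oviduct and ovary from all, since these are where your mutations matter most. Uterus and kidney are secondary. Co-stain thymic sections for YFP and keratin, then count double-positive cells over all keratin-positive cells, which keeps thymocytes out of the denominator. The leak is sparsely documented, so your colony's count matters.

If you see thymic YFP, breed a few mice of the complete genotype and follow them with and without induction. Check their breathing, and assess thymic weight and histology against Cre-negative littermates for up to nine months. Overgrowth would favor a validated Ovgp1-based driver or ovarian fat pad grafts of organoids recombined in vitro. A lower dose would leave the leak untouched.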